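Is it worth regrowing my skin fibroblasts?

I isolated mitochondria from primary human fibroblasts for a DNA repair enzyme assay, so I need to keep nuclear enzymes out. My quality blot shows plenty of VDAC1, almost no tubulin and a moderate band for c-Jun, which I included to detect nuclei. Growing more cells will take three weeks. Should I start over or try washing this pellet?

Your whole decision hangs on c-Jun, which can be a mitochondrial protein too. It and Jun-D occupy mitochondria in certain human cells, and binding to mitochondrial DNA occurs in primary fibroblasts. Purity is therefore still unresolved, and washing could just shrink your sample. Blot equal amounts, 15–20 µg, of your nuclear and mitochondrial fractions for histone H3. If the nuclei stain strongly and the mitochondria stay blank or nearly so with prolonged exposure, keep the preparation despite its c-Jun. An unmistakable H3 band would justify another low-speed spin or a gentler isolation.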